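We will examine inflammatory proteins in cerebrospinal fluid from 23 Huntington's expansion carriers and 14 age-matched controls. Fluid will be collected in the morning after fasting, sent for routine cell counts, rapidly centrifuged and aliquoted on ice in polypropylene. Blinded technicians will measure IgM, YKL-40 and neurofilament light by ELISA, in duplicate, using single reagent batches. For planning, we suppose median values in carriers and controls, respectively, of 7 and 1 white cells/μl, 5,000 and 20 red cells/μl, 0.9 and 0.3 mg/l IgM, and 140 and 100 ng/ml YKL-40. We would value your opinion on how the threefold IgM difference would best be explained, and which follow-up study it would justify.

Let's put the red cells beside the IgM, because the groups differ 250-fold in red cells and we need to know how much plasma came with them. Blood holds roughly five million red cells per microlitre, so 5,000 means about one part blood in a thousand. The controls' 20 is negligible.

Plasma IgM is roughly 1,000 mg/l, and plasma makes up about 55% of blood. We therefore add roughly 0.55 mg/l to the carriers' fluid, against an observed excess of 0.6. Rapid centrifugation removes the cells but leaves that IgM behind. Blood also holds roughly 7,000 white cells per microlitre, so we add about seven, against an observed excess of six. Both apparent signs of inflammation match the contamination.

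Does the same explanation cover YKL-40? Plasma contains roughly 50 ng/ml, so we add about 0.03 ng/ml, over a thousand times less than the 40 ng/ml difference. Neurofilament light is also much more concentrated in cerebrospinal fluid than in blood, so it should be little affected.

We would best explain the threefold IgM difference by blood introduced during lumbar puncture, perhaps because movement makes the carriers' taps harder. It would not justify a study of intrathecal antibody production as it stands. We should first plot individual IgM against red cells and reanalyse clean samples. Any follow-up should use atraumatic needles, later collection fractions, a preset limit of roughly 50 red cells/μl, and paired serum for IgM and albumin quotients. We expect the IgM difference largely to disappear, while YKL-40 remains worth pursuing.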